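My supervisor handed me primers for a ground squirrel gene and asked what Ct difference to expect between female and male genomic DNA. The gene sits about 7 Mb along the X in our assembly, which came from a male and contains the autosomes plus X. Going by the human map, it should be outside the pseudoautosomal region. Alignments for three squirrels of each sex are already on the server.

I nearly answered "females one cycle earlier", but females might lack this locus altogether. Assemblies without a named Y can hide megabases of it within X, and human boundaries won't reveal that. I'll compute female over male coverage around the amplicon, autosome-normalised and counting zeros. Two predicts that one-cycle lead, and one predicts a tie. Less than about 0.3 points to Y and no specific female amplification, which I'd verify by PCR in both sexes. A higher value can't rule Y out, so that outcome stays on my list.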